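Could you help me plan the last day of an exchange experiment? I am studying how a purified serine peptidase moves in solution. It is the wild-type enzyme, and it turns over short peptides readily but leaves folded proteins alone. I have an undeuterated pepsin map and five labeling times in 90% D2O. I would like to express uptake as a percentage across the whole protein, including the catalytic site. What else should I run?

A peptide can be individually corrected for back-exchange only if it also appears in a fully deuterated control. Your enzyme could destroy some peptides while that control incubates, even in 6 M guanidine. Its preference for short substrates is no safeguard, possibly because unfolded molecules become substrates for those still working.

Make two tubes. Saturate the folded enzyme in one with a tight-binding active-site inhibitor, trying a 13-fold molar excess for 30 minutes at 25 °C, and confirm inhibition by assay. Give the other solvent alone, since a covalent inhibitor can hide the catalytic peptide.

Incubate both for about three hours at 25 °C in 6 M deuterated guanidine with reductant, at 90% deuterium. Process them like your time points.

From the labeled, undeuterated and control centroids, calculate 100 × (m − m0)/(mFD − m0). Use the inhibited tube for vulnerable peptides and the other for the catalytic peptide, if it survives.

The evidence is qualitative and limited to one enzyme, so check yours by looking for lost peptides that contain its target residues and return with inhibitor.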